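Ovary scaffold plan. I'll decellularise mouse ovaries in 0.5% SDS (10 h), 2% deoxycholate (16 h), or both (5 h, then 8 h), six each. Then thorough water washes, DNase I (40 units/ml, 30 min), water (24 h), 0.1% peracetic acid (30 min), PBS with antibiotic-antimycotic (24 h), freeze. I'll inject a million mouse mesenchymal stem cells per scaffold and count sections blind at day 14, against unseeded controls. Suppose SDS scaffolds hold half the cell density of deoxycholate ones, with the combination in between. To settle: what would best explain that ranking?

I need to ask what differs between these scaffolds besides the matrix each detergent leaves. Residual SDS is one candidate, since it binds protein and kills cells, and unseeded controls would not reveal that. To halve cell density, though, enough must remain available to be toxic. A mouse ovary is only about 2 mm across, so free detergent diffuses out over roughly hours. Here it gets thorough rinses, two days in water and PBS, and then culture medium that dilutes and binds traces. Substantial poisoning seems unlikely.

Would counting errors cancel? Unseeded controls cover leftover nuclei, but unequal shrinkage could change cells per area. A twofold effect needs about a 30% difference in linear size, which should be obvious in the sections.

That leaves the matrix. SDS denatures proteins and tends to strip glycosaminoglycans and adhesion components more than deoxycholate does, and halving the SDS exposure plausibly gives intermediate damage.

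My best explanation is therefore that deoxycholate preserves a matrix that better supports cell retention, attachment and growth, with SDS altering it most and the combination in between. Day-14 counts cannot separate those contributions, but laminin and glycosaminoglycan staining and a day-1 count would help identify which matters.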